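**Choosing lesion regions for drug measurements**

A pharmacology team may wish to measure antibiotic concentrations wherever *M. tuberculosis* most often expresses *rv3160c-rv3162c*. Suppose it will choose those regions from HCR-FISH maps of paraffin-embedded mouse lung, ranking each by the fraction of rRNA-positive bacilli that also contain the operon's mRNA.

The ranking depends on which bacilli become visible, and retrieval alone overlooks some. Envelope pretreatment labels more and permits operon detection. With RNase inhibitor present, use glycosidases, SDS, proteases, acid, trehalose dimycolate hydrolase plus lysin B, and lysozyme, followed by heat retrieval.

Experience across laboratories is mixed, so first assess your customary digestion using rRNA, a reliably expressed mRNA and a negative control. If rRNA labels but specific mRNA is scarce, change to the complete treatment and verify the gain on adjacent tissue. Then rank only regions with strong rRNA signal.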